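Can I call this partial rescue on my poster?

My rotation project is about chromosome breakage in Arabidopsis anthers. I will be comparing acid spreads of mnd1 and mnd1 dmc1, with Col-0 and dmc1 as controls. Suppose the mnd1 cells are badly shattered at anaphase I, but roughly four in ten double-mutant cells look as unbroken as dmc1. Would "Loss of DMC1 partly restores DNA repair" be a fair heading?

Those cells would not justify it. An unbroken appearance in meiosis I is quite common in mnd1 dmc1 anthers, but once the sister chromatids come apart in the second division, fragments turn up in nearly every cell. The first division understates the damage.

Go through your slides for anaphase II, passing over metaphase II, where sisters are still attached. Tally fragments and chromatid links there in the double mutant and all three controls. If breakage is almost universal, use the heading "Loss of DMC1 eases the meiosis I defect without restoring repair."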